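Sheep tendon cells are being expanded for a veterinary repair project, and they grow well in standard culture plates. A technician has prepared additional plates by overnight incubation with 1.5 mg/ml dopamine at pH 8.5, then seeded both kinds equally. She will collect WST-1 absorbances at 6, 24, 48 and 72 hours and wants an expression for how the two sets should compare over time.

Signal equals attached cells × activity per cell × e^(kt), where k is the growth rate. Polydopamine leaves activity unchanged, so coated/uncoated = A × e^(−dt), where A is the attachment ratio and d is the drop in k.

Better grip puts A slightly above one on already suitable plastic. Contact with the coating slows division, unlike free polydopamine, making d positive. Judging by stickiness ignores d. The ratio starts high, crosses one at t = ln(A)/d, and should sink lower over 24–72 hours as fewer cells accumulate.

Results vary among laboratories, so plot this ratio and check that blank-corrected signal per DNA-counted cell matches.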